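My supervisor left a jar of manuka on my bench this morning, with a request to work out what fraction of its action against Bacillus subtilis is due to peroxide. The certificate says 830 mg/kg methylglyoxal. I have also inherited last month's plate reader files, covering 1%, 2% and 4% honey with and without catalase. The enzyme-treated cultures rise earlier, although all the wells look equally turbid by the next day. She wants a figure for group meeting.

Equal final turbidity makes sense, as manuka at these doses mostly extends lag. I need delays relative to broth across 24 hours. But I cannot call every recovered hour peroxide, since catalase can relieve inhibition by methylglyoxal alone. I will repeat the plate with artificial honey at 830 mg/kg methylglyoxal, diluted identically, with and without enzyme. Hours recovered in manuka, divided by its total delay, give my upper estimate. Deducting the hours recovered in the artificial honey before dividing gives my lower one. That adjustment is unvalidated, so I will also assay peroxide directly.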